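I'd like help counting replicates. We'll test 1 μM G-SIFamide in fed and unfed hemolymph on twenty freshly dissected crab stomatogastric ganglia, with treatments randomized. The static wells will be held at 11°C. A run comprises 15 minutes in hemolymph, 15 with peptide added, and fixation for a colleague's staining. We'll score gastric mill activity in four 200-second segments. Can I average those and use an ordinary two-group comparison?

Most people would ask about static wells warming, but you are controlling their temperature. A less obvious issue in comparing two treatments is what the tissue has already experienced, because responses often shrink on repetition. A single dose of this peptide in hemolymph leaves the gastric mill circuit poorly responsive for hours, although pyloric acceleration survives. Any feeding state tested afterwards would be underrated.

That requires an earlier dose, and your ganglia have none. Each arrives fresh and goes into fixative after its first application, so every score is a first response.

Your analysis is therefore sound. Drop the first minute, classify the four segments using inferior cardiac neuron bursts of at least a second as the marker, and calculate one rhythmic fraction per ganglion. Then compare the fed and unfed groups, with twenty replicates in all.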